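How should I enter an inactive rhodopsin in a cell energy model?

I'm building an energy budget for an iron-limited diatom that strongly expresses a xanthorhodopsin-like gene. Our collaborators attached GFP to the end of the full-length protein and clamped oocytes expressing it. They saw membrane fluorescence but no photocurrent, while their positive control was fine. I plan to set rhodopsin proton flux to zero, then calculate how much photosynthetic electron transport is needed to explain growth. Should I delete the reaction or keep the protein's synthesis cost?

Keep both, because that recording doesn't justify zero flux. GFP fused straight onto a rhodopsin's C terminus can eliminate its current while the membrane still glows. If that happened here, your model could credit photosynthesis with work the rhodopsin does. Run it with and without pumping for now, and send your collaborators this request.

The essential part is to test two additional constructs. The first is the protein with its natural C terminus and no tag. A little epitope is no substitute, since those can block activity too.

The second covers the possibility that the bare protein hardly reaches the oocyte surface. Starting at the N terminus, it contains residues 1–105 of the rat gastric H+/K+-ATPase β-subunit, Coccomyxa rhodopsin's first ten residues, and your protein with any predicted targeting peptide removed. Then come the Kir2.1 Golgi trafficking signal, eYFP and the Kir2.1 endoplasmic reticulum export signal. Make sure the trafficking signal lies between rhodopsin and eYFP.

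They should test these, the old fusion and their known pump within the same batches. Each oocyte gets about 30 ng of cRNA and two to three days at 16°C with 1 µM all-trans-retinal, followed by light pulses between −120 and +30 mV. If simply dropping GFP brings current back, blame the tag. If the leader boosts surface fluorescence and current together, delivery was probably a bottleneck.

Before you count any current as proton flux, it should persist with N-methyl-D-glucamine replacing sodium and aspartate replacing chloride. Across about pH 5.6–8.8, it should stay outward, shrinking with external acidity and negative voltage. Reversal hints at a channel, so have them check the clone's conserved helix III arginine.

This approach derives from essentially one rhodopsin and may not rescue yours. If nothing responds, get an independent assay of the untagged protein before fixing that flux at zero.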